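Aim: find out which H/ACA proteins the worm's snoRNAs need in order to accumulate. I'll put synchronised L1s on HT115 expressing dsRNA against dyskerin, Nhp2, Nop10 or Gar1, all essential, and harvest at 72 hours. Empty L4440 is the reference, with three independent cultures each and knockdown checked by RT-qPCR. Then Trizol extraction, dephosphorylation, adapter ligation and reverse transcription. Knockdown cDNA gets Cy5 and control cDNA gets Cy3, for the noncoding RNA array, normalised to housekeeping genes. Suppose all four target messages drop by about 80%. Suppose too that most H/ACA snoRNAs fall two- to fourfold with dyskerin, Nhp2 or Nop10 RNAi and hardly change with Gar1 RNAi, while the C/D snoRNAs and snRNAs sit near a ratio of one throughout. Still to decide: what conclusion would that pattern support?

The pattern would support the conclusion that most worm H/ACA snoRNAs need dyskerin, Nhp2 and Nop10 to accumulate, while Gar1 is largely dispensable for accumulation at this depth of knockdown.

All four proteins are essential, so the worms may be sick by 72 hours, and sickness might lower small RNAs generally. That would also pull down the C/D snoRNAs and snRNAs, which go through the same extraction, ligation and normalisation. Both stay near one, and C/D snoRNAs serve the same ribosome-building pathway, so poor health does not explain a two- to fourfold loss confined to the H/ACA class.

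The split also fits how the particle assembles. Dyskerin, Nop10 and Nhp2 form a core that binds the nascent RNA and protects it from exonucleases. Gar1 joins later through dyskerin and helps with pseudouridylation and substrate release, so it can be essential without being needed for RNA stability. Its message fell as far as the others, making the comparison reasonable, although the conclusion applies to an 80% knockdown and not to complete loss of the protein.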